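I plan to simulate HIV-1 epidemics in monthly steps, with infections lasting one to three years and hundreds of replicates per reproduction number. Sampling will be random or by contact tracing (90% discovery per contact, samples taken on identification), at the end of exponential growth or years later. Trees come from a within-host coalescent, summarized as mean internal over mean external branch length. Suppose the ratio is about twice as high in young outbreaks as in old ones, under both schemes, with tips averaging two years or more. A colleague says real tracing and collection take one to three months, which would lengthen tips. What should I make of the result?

I'll follow a lineage from transmission to the final ratio. It passes into a new host, persists there until sampling, and is then traced back through the within-host coalescent until it joins another sampled lineage. That whole stretch is its external branch, including time in the donor and in any unsampled intermediates. A collection delay extends the recent end of that branch while leaving the internal joins largely where they were.

So how much does the delay add? One to three months on tips averaging at least 24 months is at most about 4 to 12 percent, which lowers the ratio by roughly 4 to 11 percent. If young and old outbreaks both experience it, much of that cancels in the comparison. Even if I put the full three months on young outbreaks alone, a twofold contrast becomes about 1.8. To erase it, I'd need to double their tip lengths, which means a delay of about two years.

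Could waiting also change who reaches the tree? Some contacts would leave the infectious pool before collection, and delays would accumulate along a tracing chain. Losing a tip merges branches and can lengthen its neighbour's. But with infections lasting one to three years, a few months' wait loses only roughly a tenth of contacts per step. That nudges the traced sample towards a sparser, more random one, and random sampling already shows the same contrast. That agreement also tells me that instantaneous tracing isn't what creates the effect.

I'd keep the result: within this model, the ratio distinguishes young from old outbreaks under either sampling scheme. Your colleague is right about the direction, but realistic delays should lower the traced ratios by only about a tenth or less and leave the contrast near twofold. I'd state immediate sampling as a simplification, and add an explicit delay if you later want a numerical cutoff for classifying real outbreaks.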